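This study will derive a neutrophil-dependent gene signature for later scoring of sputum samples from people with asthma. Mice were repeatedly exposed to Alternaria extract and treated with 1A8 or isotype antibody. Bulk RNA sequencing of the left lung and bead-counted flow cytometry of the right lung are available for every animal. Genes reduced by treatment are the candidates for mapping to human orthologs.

Labeling every reduced gene neutrophil-dependent could put eosinophil genes into the signature and misclassify patients, because eosinophils in allergic mouse lungs can express Ly6G and be depleted too.

We will first compare absolute eosinophil counts between arms, gating without Ly6G. If they are lower after 1A8, we will sequence an anti-CCR3 arm and its isotype control, requiring preserved neutrophils and equal or greater eosinophil removal. Genes reduced by 1A8 but unaffected by anti-CCR3 will go forward. Genes reduced by both will remain unassigned and be excluded from patient scoring.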